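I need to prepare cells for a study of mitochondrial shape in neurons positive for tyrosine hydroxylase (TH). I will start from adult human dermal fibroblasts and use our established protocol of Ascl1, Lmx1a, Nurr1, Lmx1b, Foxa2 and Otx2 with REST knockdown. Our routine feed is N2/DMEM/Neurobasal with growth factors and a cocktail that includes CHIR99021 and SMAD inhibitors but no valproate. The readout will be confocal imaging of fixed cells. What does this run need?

Seeing CHIR99021 in a dopaminergic conversion makes me pause. In human stem-cell-derived glial progenitors given Ascl1, Lmx1a and Nurr1 with REST knockdown, the standard cocktail-containing NDiff227 yields few TH-positive neurons. Those cells do about ten times better or more in cocktail-free B27/Neurobasal, and CHIR99021 is the main offender within the cocktail.

But I am starting from adult fibroblasts on the six-factor protocol, and they need part of the cocktail. Taking it all away sharply cuts neuron yield, and taking away CHIR99021 lowers the TH fraction. Our routine feed already suits them, giving about twice the TH fraction of the standard medium.

The contrast might reflect the starting cell, or it might come from differences in factors, vectors and timing. I am using both the fibroblasts and their own protocol, so either explanation leads me to the same medium.

My steps are therefore the usual ones.

1. I will plate the fibroblasts on imaging dishes and deliver all six factors and the REST knockdown with our normal vectors.
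2. I will keep the established schedule, since I have no reason to borrow timing from glial cultures.
3. I will feed with N2/DMEM/Neurobasal, retaining the growth factors and our cocktail, including CHIR99021 and the SMAD inhibitors, at their normal concentrations. Valproate stays out.
4. I will fix at our regular endpoint and stain for TAU, TH and a mitochondrial marker.
5. I will count both total and TH-positive neurons per dish, so that I know how many usable cells each preparation supplies.
6. I will image mitochondria in the double-positive cells and describe those cells as TH-positive induced neurons.

Dopamine release remains undetectable in this kind of culture, but my measurement only requires fixed TH-positive neurons. I will make up the routine feed and go ahead.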